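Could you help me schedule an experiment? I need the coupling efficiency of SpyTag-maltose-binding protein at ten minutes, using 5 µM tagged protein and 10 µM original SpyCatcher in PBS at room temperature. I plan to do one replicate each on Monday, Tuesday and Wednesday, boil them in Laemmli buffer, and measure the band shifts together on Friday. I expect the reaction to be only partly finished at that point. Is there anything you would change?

Boiling samples and banking them is standard practice, but this pair may keep coupling afterwards, possibly as SpyCatcher refolds, which would inflate your ten-minute value. Run a gel on each of the three days instead. At ten minutes, add buffer, heat at 95 °C for five minutes and load immediately beside an equal amount of unreacted tagged protein. Efficiency is one minus the ratio of the sample's unshifted band to that reference. The evidence is limited, so keep some of Monday's sample and compare it on Friday with its fresh value before ever relying on storage.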